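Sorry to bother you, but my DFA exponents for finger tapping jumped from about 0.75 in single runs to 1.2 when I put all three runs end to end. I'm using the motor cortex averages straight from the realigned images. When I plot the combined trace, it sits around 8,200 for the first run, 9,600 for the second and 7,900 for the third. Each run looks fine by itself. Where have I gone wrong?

The jump comes from the different baselines of your three runs. Joining them creates steps of 1,400 and 1,700 units, probably far larger than the fluctuations within a run, and DFA reads those steps as very strong slow structure. Raw scanner intensity is in arbitrary units and can shift between runs, so your data are probably fine, and 0.75 is the more trustworthy figure.

Normalise each run separately before joining. Drop any initial volumes where the signal is still settling, remove the run's linear trend, then subtract its mean and divide by its standard deviation. Converting each run to percent change about its own mean also works, and is better if you want to keep differences in amplitude. Normalising after joining won't help, because the steps survive.

Then replot the trace and rerun DFA with the same window sizes you used for single runs, roughly 10 volumes up to a quarter of one run. The joins should be hard to spot, and the exponent should return to around 0.75. If it stays high, check that your code hasn't automatically chosen larger windows for the longer series, and look for spikes or leftover drift near the joins. An upward bend at the right of the log-log plot points to remaining steps or drift.

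For the final analysis, I'd simply average the three single-run exponents, which avoids joins altogether and shows you how consistent the runs are. Joining gives you more windows, but no real information about timescales longer than a run.

Since these images are only realigned, it's also worth regressing out the motion parameters within each run. If the tapping alternates with rest, that cycle affects the slope too, so include the modelled task response if you're after the background dynamics. Either step may move the exponent from 0.75, so fix the baselines first and check that on its own.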